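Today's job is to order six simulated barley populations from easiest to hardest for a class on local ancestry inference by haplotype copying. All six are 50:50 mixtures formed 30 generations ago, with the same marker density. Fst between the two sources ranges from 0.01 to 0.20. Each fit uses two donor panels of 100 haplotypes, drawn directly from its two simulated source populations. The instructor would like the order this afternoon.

I should order them by source Fst, with the highest as the easiest. That ordering can fail when unsampled sources are represented by donors about equally related to both, since the model then cannot see much of their divergence. Here the donors come from the sources themselves, in equal numbers, and the dates and proportions match. Greater divergence therefore means more distinguishable haplotypes to copy, and a separate measure of panel contrast would add little. I will send the Fst order and, as usual, score the calls against the simulated truth for the answer sheet.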